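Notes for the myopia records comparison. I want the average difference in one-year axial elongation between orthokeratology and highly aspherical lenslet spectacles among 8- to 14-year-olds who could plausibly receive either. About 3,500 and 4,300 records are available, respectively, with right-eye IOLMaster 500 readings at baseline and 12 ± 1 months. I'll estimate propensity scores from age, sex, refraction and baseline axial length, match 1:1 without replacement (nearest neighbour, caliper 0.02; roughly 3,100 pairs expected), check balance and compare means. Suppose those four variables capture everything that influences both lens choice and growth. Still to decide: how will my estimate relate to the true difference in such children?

With confounding captured by those four variables, I first wonder whether matching runs out of partners and changes whom the estimate describes. About 3,100 pairs retain 89% of the orthokeratology records and 72% of the spectacle records. Those left out will mostly come from regions where one treatment dominates, so the matched set approximates the children who could plausibly receive either, which is my target. Even if the omitted 11% of orthokeratology children had a treatment difference 0.1 mm away from the rest, including them would move the average by only about 0.01 mm. A caliper of 0.02 with good balance should leave little residual confounding.

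Next I compare the sizes involved. Assuming a standard deviation of roughly 0.2 mm, the standard error is about 0.005 mm. A month's variation in follow-up contributes roughly 0.02 mm for an individual, but largely averages out unless visit timing differs systematically between groups.

One thing does not average out. The IOLMaster measures from the corneal surface to the retinal pigment epithelium, and orthokeratology thins the central epithelium by roughly 0.01 to 0.02 mm within weeks. With a pre-fitting baseline, this is counted as less elongation. Choroidal thickening can also shorten the reading, although it occurs with both treatments and partly cancels. The corneal offset is small beside annual growth of a few tenths of a millimetre, but matters when interpreting a difference of only a few hundredths.

I expect my estimate to be close to the true difference in measured axial length change among children eligible for either lens, within about ±0.01 mm of sampling uncertainty. The matching plan is suitable. If I interpret it as lasting eye growth, I should allow for roughly 0.01 to 0.02 mm in favour of orthokeratology, and avoid claiming superiority on a difference that small.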